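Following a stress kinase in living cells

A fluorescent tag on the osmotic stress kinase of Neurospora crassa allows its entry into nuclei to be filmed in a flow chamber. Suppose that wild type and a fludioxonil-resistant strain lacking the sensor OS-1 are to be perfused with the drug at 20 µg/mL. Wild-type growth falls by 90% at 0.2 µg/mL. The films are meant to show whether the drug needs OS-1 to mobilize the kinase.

Choose the perfusion doses from the growth data. The planned concentration is 100 times the wild-type IC90, the dose that inhibits growth by 90%. At such an excess, drug can reach the pathway without its usual sensor, even in a strain that grows well on it. Bright nuclei in both strains could therefore hide a real requirement for OS-1.

Run separate chambers of each strain with vehicle and with 0.2, 2 and 20 µg/mL. Compare the ratio of nuclear to cytoplasmic fluorescence with that of the same strain in vehicle and of untreated wild type, since deletion can shift the baseline. Judge dependence at the lowest doses that clearly move the wild-type kinase. A mutant that stays flat there, yet responds to osmotic shock, needs the sensor for its drug response over that range. A response confined to the top dose indicates a bypass. Confirm the pattern with phosphorylation and target transcripts.

Bypass has no universal threshold, and growth on agar is only a rough guide to sensitivity under flow. Titrate again if the medium, culture age or exposure time changes.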